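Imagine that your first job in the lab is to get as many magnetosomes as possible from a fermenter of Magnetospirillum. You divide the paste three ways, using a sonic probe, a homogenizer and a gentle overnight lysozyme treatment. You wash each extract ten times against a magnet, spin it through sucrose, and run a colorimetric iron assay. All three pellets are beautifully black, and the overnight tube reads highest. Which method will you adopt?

What catches an experienced eye is that the gentlest treatment gave the most iron. Why would the method least likely to open cells release the most crystals? Well, an unopened cell is a little magnet too. It can stay with you through all ten washes and sink through 60% sucrose. Perhaps only 25–45% of its iron is magnetite, and the rest, which lysis would have let you wash away, ends up in your assay.

So first, and above all, count. Use a permeant DNA stain and a microscope or cytometer, before and after every treatment. The proportion left is u.

Second, lean toward mechanical disruption. Try twenty minutes of cold, pulsed sonication for the fullest release, or a homogenizer at 10 kpsi if you care more about chains and scale.

Third, put the product in the electron microscope, turn the magnification down, and hunt through field after field. If you find bacteria, break and purify again before trusting the iron.

Fourth, do the arithmetic. Your reading equals the free magnetosome iron multiplied by 1 + k × u / [f × (1 − u)]. The letter f is the share of cell iron in magnetite. It changes with growth, so try 0.25 through 0.45. The letter k says how well cells are recovered compared with free particles, so try zero through one. Now take 90% lysis, with k at one and f at a quarter. You get 0.1 over 0.225, nearly 45% too much. A lead inside that range earns no credit.

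Fifth, test the explanation, because the evidence for it is only suggestive and these numbers are estimates. Rewash two aliquots, thoroughly disrupting one beforehand. Does that one lose its cells and extra iron? That points to carryover. Nano-flow cytometry can help with single, membrane-wrapped magnetosomes, but it counts each chain once and overlooks big clumps.

When nearly every cell has opened and none remains in the product, you can let iron pick the winner.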